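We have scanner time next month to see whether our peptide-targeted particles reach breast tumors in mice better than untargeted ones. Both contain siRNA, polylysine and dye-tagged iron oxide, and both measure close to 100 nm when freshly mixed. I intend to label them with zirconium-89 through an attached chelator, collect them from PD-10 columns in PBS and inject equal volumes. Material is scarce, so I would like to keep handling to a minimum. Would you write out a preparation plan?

One extra operation is worth the material: send each desalted pool through a sterile 0.22 µm PVDF syringe filter, then assay it. Charge-assembled particles can enter a PD-10 column well dispersed and emerge in PBS with micron-scale clumps. These can be caught in the lungs, and unequal clumping could look like an effect of your peptide. Filtering typically costs around 20%. Since the two formulations may lose different amounts, equal volumes need not deliver equal doses.

Begin with a practice run of each formulation using nonradioactive zirconium. Record light scattering sizes after labeling, after desalting and after filtering. Go forward only if the final sample has a single population and a polydispersity index below roughly 0.3. Compare heparin-treated and untreated filtrate on an agarose gel, where only the treated lane should contain free siRNA. Keep the chelator to the minimum that gives efficient labeling, because overloaded particles can reach about 200 nm and are then too close to the pore size to filter.

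On the day, condition each column with about 25 mL PBS, add the reaction, and elute with PBS in roughly 0.2 mL fractions. Count them and read their fluorescence. Pool the best fractions common to both peaks, aiming for 1 mL, and filter. Check radiochemical purity by thin-layer chromatography, bearing in mind that it tells you nothing about size.

Next, measure each filtrate's activity per milliliter and find its particle concentration from that formulation's own standard curve. Give each mouse a volume equal to its mass times the dose per kilogram, divided by that concentration. Allow for a roughly twentyfold drop from stock, and make sure an approved volume still provides adequate counts, and adequate iron if you add MRI.

The size benefit is known from just one platform, and its effect on organ uptake has not been directly established. Measure recovery for both formulations during practice before committing your supply.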